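A caveola, a pit in the cell membrane, is only about 100 nm wide and often borders a pit coated with clathrin. Even super-resolution images can blur a protein on the clathrin rim into the caveola, giving it a false home.

Purification can blur things too. Photosystems, the complexes that harvest light, emerge with variable amounts of loosely attached pigment. Spectra count this with the integral pigment, so unequal carryover resembles a mutation's effect. Each method awards a structure material that is only nearby.

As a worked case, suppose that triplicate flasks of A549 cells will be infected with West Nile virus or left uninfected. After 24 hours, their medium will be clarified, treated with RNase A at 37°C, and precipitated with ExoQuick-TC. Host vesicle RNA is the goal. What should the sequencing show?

The plan treats everything protected and recovered together as one compartment. A second compartment with the same behaviour will therefore swell the first. Virions are that neighbour, like the clathrin pit, and they are confined to one side of the comparison, an extreme case of unequal carryover. RNase cannot enter them while they are intact. Expect viral reads in infected samples, and possibly host RNAs falsely scored as vesicle cargo.

The remedy rests on a measured property: flavivirus virions break down at a temperature that vesicles can survive. With RNase A already present at 1 U/mL, and no detergent, incubate every sample at 56°C for an hour. Keep the enzyme, since heat alone abolishes infectivity without clearing all viral RNA. Spin at 3,000 × g for 15 minutes before precipitating, and verify clearance by RT-PCR and plaque assay.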